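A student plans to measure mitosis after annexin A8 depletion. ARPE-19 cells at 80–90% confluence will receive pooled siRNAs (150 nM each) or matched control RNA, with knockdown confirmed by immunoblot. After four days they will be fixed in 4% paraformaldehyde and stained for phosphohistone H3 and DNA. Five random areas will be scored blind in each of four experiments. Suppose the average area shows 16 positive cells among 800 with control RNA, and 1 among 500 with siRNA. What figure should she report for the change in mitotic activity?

Histone H3 becomes heavily phosphorylated as chromosomes condense and loses the mark as cells leave mitosis. The antibody therefore identifies cells in mitosis at fixation, while the DNA stain counts all cells. Dividing one count by the other gives the mitotic index, which allows cultures with different cell numbers to be compared.

The control index is 16/800, or 2.0%, and the siRNA index is 1/500, or 0.2%.

One positive cell per area might prompt the thought that too few treated cells remain for mitoses to be seen. That would require areas so sparse that hardly any were expected even at the normal rate. Here, 500 cells at the control index should give about 10 per area. Across all 20 areas, she would score about 10,000 treated cells and find about 20 positives where 200 were expected. Cell number is ample, and the shortfall is far beyond counting noise.

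She should report that **the mitotic index fell by 90%, from 2.0% to 0.2%**, a tenfold reduction after four days of annexin A8 siRNA treatment. The raw fall from 16 to 1, about 94%, slightly overstates the change because it includes the difference in cell number. She should pool the five areas within each experiment, calculate an index for each condition, and present the mean and spread with the four experiments as replicates.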